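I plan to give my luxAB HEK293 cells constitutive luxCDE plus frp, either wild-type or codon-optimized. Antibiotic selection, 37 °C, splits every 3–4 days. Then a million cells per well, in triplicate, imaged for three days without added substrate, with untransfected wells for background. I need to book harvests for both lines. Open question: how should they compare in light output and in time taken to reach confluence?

If you arrived for harvest and found one line lagging despite clean background wells, I'd trace it back to the substrate pathway. It makes reactive aldehyde and reduced flavin continuously, and a background reading says nothing about that burden. Better expression could then make the optimized line slower.

To move a harvest by a day over a four-day passage, though, its doubling time would need to lengthen by roughly a quarter. That seems unlikely. Bacterial lux runs at low flux in mammalian cells, luciferase consumes both products, and cellular aldehyde dehydrogenases clear spare aldehyde. Selection and repeated splitting also favour cells that tolerate their expression level.

I'd expect the codon-optimized line to be brighter, plausibly severalfold as a rough estimate, because better translation should improve substrate supply. The wild-type line should be dimmer and may sit near background. Both should reach confluence at about the same time, so book the harvests together on your usual 3–4 day cycle, once they have recovered from selection and are seeded equally. The imaging wells will fill sooner: a million cells takes roughly one to two days in a six-well plate and is already confluent in a 24-well plate.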